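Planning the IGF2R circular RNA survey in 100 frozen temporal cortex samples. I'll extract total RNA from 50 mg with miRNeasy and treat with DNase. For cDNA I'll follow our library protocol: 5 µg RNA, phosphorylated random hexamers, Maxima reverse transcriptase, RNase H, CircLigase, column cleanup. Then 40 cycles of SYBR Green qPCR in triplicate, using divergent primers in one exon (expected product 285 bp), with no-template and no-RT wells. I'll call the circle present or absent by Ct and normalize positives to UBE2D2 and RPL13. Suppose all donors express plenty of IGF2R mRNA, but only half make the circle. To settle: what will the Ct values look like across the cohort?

Divergent primers are specific for circular RNA only if nothing else in the workflow joins a downstream sequence to an upstream one. One possible source of such joins is template switching by the reverse transcriptase. This happens, and 40 cycles could reveal it, but it is rare per transcript and would usually give late, sporadic signals. Alone, it would probably leave a reasonably expressed circle distinguishable from background.

The CircLigase step is a much larger source. Phosphorylated hexamers give each cDNA a 5′ phosphate, RNase H frees it from its template, and CircLigase joins its two ends. Any cDNA from linear IGF2R mRNA that spans both primer sites then becomes a circle on which the outward-facing primers point toward each other, exactly as in inverse PCR. With plentiful mRNA and 5 µg of input, even a small fraction of suitably sized circles supplies many templates, probably as many as or more than a typical low-abundance circular RNA. Column cleanup retains them. Their junctions vary, so the products should vary in length, but SYBR Green reports them all. The no-RT and no-template wells contain no cDNA and will stay reassuringly clean.

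Essentially all 100 donors should therefore amplify, with Ct values forming one broad group that mainly tracks linear IGF2R abundance, RNA integrity and ligation efficiency. True producers might come up somewhat earlier if the circle is abundant, but there will be no reliable half-positive, half-negative split, and normalizing to UBE2D2 and RPL13 cannot restore one. The cDNA should be made with random hexamers and no CircLigase. The assay should then be validated by confirming a discrete 285 bp product, sequencing the back-splice junction, and showing that the signal survives RNase R treatment while linear IGF2R is depleted.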